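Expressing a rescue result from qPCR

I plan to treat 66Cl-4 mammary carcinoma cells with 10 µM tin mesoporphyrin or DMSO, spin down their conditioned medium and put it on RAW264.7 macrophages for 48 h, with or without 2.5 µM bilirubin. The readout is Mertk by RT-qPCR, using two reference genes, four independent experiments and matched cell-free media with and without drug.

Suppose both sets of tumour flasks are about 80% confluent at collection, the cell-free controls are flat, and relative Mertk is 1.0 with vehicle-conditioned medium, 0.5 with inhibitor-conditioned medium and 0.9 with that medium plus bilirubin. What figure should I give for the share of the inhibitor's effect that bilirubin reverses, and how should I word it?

The obvious figure is 80%. The inhibitor lowers relative Mertk by 0.5 and bilirubin restores 0.4 of that, so the share reversed is (0.9 − 0.5)/(1.0 − 0.5).

That reading could mislead if tin mesoporphyrin slowed tumour growth, leaving fewer cells to condition the medium. Part of the drop would then reflect weaker conditioning. To account for much of a twofold change, however, you would expect a substantial shortfall in cells, and both sets of flasks are about 80% confluent at collection. Confluence is approximate, but a difference that large should be visible. The rescue also compares the same inhibitor-conditioned medium with and without bilirubin, so tumour cell number is identical across that comparison. The flat cell-free controls argue against carried-over drug acting directly on the macrophages.

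Calculate the share within each of the four experiments and report the mean with its confidence interval, stating that you used linear relative expression. Run the significance tests on ΔCt values, paired by experiment.

The 80% figure holds, and you could word it this way: "Conditioned medium from tin mesoporphyrin-treated 66Cl-4 cells halved Mertk mRNA in RAW264.7 macrophages relative to vehicle-conditioned medium. Adding 2.5 µM bilirubin restored expression to 90% of the vehicle level, reversing approximately 80% of the decrease."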